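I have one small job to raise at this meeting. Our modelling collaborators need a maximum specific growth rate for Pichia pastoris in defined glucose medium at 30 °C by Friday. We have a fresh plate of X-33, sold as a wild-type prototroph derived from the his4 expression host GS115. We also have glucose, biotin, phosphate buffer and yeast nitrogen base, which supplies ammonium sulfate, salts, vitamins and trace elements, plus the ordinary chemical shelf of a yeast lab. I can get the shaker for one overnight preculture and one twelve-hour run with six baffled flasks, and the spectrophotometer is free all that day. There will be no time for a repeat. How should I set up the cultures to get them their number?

The collaborators will receive a slope of log optical density against time. For that to be the maximum rate of Pichia in this medium, density must track biomass, growth must be balanced, and nothing peculiar to this strain should be holding it back.

Oxygen and glucose should be ample at low density in baffled flasks, and phosphate will restrain the acidification from ammonium uptake. I know Pichia needs biotin, but that is available. With a doubling time of two to three hours, twelve hours gives four to six doublings, enough provided the inoculum is already growing.

The ancestry is harder to dismiss. X-33 came from a histidine auxotroph, and being a prototroph only means that it grows without histidine. It does not establish that the restored pathway keeps up at full speed. If it falls short, I would get straight lines and tight replicates that measure histidine supply, and the modellers would take that as the species' limit. I don't know that this happens, and it may well not, but six identical flasks could never reveal it. Three are enough for a good slope, so the comparison is nearly free. Histidine alone, at a low dose, contributes negligible carbon, whereas an amino acid mixture would change the question.

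I would therefore make one batch of 1.34% yeast nitrogen base, 2% glucose, 0.4 mg/L biotin and 100 mM phosphate at pH 6. The overnight goes in that medium, inoculated lightly enough to be near an optical density of 1 to 2 by morning. From it I would start six prewarmed flasks at 0.1, filled to a tenth of their volume and shaken hard at 30 °C, with 40 mg/L histidine in three. I would read every 45 minutes, diluting into the linear range, and fit each flask's straight stretch.

If the sets agree, the collaborators get the unsupplemented mean and its spread. If histidine is clearly faster, they get both labelled rates, with the unsupplemented one flagged as specific to X-33 and probably below the true wild-type maximum.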